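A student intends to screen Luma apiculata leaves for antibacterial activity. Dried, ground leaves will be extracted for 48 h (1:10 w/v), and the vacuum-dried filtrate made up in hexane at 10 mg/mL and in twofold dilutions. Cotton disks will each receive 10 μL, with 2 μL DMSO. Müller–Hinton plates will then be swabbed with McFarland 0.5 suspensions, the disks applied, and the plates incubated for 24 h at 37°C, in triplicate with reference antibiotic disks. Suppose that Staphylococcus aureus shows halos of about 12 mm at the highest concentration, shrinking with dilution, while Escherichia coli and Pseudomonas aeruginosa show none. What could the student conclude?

A halo means that something diffusing from the disk has prevented growth. Each disk receives hexane and DMSO as well as extract, and no solvent-only disk is described, so the first question is whether the solvents could be responsible.

That is very unlikely here. Ten microlitres of hexane evaporates quickly from a disk, and 2 μL of DMSO is too little to be expected to clear a 12 mm zone. More decisively, every disk receives the same amount of solvent, yet the halos shrink as the extract is diluted. The inhibition therefore follows the amount of leaf material. A solvent disk would be a routine addition, but its absence does not undermine this reading.

The strongest disk carries 10 μL at 10 mg/mL, or 100 μg of extract. A 12 mm halo at that loading is a modest but clear effect for a crude mixture. Zone size depends on diffusion as well as potency, and hexane-soluble compounds move poorly through agar, so the diameter cannot be converted into a minimum inhibitory concentration or used to rank potency against the reference antibiotics.

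The lack of halos with E. coli and P. aeruginosa is also reasonable. Both are Gram-negative, with an outer membrane and efflux pumps that keep out many lipophilic compounds, whereas S. aureus has no outer membrane. Provided the reference disks give their expected zones, these are valid negative results at the doses tested.

The student can conclude that Luma apiculata leaves contain hexane-soluble material that inhibits the tested S. aureus strain in a dose-dependent manner, with no detectable activity against the two Gram-negative strains at up to 100 μg per disk.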